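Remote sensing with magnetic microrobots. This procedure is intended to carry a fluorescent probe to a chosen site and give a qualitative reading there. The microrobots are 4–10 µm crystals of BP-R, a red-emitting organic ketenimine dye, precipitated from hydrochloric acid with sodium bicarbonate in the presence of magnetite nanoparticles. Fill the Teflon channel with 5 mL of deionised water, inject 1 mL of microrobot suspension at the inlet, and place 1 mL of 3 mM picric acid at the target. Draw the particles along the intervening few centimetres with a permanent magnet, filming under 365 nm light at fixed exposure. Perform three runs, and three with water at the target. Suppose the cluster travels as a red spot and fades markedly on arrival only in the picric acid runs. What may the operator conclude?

Let's first ask whether the particles could fade on their own. We have about 7 mL of liquid and a journey probably lasting seconds to minutes. The dye was precipitated by neutralising its acid solution, so it should be poorly soluble in water, and it arrives already suspended. To explain marked fading, dissolution or detachment would have to strip much of the cluster just as it arrives. The water runs experience the same journey, dilution and illumination and stay bright, so we can dismiss that, along with bleaching.

Next, does the target stay put? With a diffusion coefficient of roughly 10⁻⁵ cm² per second, picric acid diffuses about a millimetre in ten minutes. Pipetting and convection will spread it further, but even complete mixing leaves about 0.4 mM. Since the spot stays red in transit and fades on arrival, enough of a gradient evidently survives.

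Finally, picrate absorbs 365 nm light. We can estimate an absorbance of roughly 0.5 per millimetre at 0.4 mM, and 3 to 4 per millimetre undiluted. Shading could therefore supply much or all of the fade, alongside any protonation or quenching of the dye. That limits what we can say about mechanism, but either route still responds to picric acid at the destination.

So the operator may conclude that the probe can be steered to the site and gives a qualitative switch-off there that distinguishes this picric acid solution from water, as intended. The runs do not establish molecular quenching, selectivity over other acids or ultraviolet absorbers, or a concentration.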